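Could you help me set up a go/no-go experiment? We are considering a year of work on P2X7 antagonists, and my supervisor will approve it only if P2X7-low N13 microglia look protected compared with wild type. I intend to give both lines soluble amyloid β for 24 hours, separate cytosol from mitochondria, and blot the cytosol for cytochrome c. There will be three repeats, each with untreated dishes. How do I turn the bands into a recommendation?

A cytosolic band arises from cytochrome c that has left the mitochondria and is still in the cytosol at harvest. Anything that has since left the cell goes uncounted. With your lines and exposure, wild type has about a third greater mitochondrial loss but a slightly weaker cytosolic signal, so your plan could cancel the project for the wrong reason. Shedding in microvesicles is the favoured explanation, with leakage and debris from injured cells still possible.

Base the recommendation on the mitochondrial fractions.

1. Seed 10^6 cells per 10 cm dish, keeping untreated controls for both lines.
2. At 24 hours, blot both fractions, adding VDAC for the mitochondria.
3. Provided treatment does not shift VDAC, normalise mitochondrial cytochrome c to it.
4. Try 100 × (1 − treated/untreated) as the percentage lost, and compare the lines within each repeat.

This figure can include degradation or lower synthesis, and a difference between two lines will not by itself prove that the receptor is responsible. Recommend the antagonist work if the variant consistently loses less from its mitochondria.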